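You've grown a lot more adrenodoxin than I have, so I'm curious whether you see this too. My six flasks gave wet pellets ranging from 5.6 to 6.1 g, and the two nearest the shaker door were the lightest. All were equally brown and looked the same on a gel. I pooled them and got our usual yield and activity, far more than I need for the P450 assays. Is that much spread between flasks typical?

Yes, that's typical, and quite tight. Your range is only about 4% either side of the midpoint, and differences in how well the pellets drain can account for that alone. The flasks by the door may have run slightly cooler, but two light flasks could just as easily be chance. With matching color and gels, and your usual yield and activity, pooling was right and there's nothing to change.

Flash-freeze the surplus in single-use aliquots, store it at −80 °C, and go ahead with the P450 assays.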